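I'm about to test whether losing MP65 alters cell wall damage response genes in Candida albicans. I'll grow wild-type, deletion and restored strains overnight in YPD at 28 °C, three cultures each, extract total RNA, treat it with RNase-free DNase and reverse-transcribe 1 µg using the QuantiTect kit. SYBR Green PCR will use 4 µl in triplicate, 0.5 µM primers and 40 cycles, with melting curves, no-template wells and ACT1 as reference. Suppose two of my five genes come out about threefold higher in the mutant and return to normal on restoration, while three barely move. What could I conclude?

Expression PCR was largely developed on mammalian transcripts, where intron-spanning primers can exclude genomic DNA. Most Candida albicans genes lack introns, so genomic and complementary DNA usually give identical products, which neither melting curves nor no-template wells will distinguish.

Here, however, DNA is removed twice, by the DNase treatment and by the QuantiTect kit's genomic DNA elimination step. To create a threefold rise, surviving DNA would have to supply about two-thirds of the mutant signal, consistently across three cultures, while sparing the other strains. That is very unlikely, and a no-reverse-transcriptase well would readily document it.

The method also assumes a stable reference, and ACT1 can fall as overnight cultures leave exponential growth. A threefold fall in the mutant would raise all five targets together, so the three unchanged genes argue against that explanation.

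The supported conclusion is that losing MP65 raises the transcript levels of these two genes about threefold under these conditions, with restoration tying the effect to MP65. This fits a selective cell wall damage response, although it does not show direct regulation or activation of the whole programme.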